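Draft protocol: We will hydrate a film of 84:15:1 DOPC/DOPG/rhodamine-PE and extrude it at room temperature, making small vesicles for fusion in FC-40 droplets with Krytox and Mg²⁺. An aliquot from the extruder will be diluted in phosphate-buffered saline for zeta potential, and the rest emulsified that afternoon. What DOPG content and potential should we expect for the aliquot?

Comments: Extruding below the lipids' melting transition is a common worry, but DOPC and DOPG are fluid at room temperature.

You are inferring composition from a recipe, which fails if processing discards some ingredients preferentially. Droplet fusion and release do this, retaining DOPC and dye about a third as well as DOPG, so the fused product needs an adjusted mix and its own analysis. Your aliquot, however, never meets the oil, and hydration and extrusion cause no detectable shift. Proceed as drafted:

1. Mix the lipids at 84:15:1, then hydrate and extrude.
2. Dilute the aliquot in phosphate-buffered saline and measure it, expecting roughly −18 mV.
3. Record it as 15 mol% DOPG, without correction.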